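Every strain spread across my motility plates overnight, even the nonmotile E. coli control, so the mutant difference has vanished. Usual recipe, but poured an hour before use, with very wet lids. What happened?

Your plates were almost certainly too wet. A surface film carries even nonmotile cells across soft agar, so this run says nothing about your mutant.

For the repeat:

1. Cool the agar to about 50°C before pouring, which reduces condensation, and use 25 mL per plate.
2. Leave the plates in a single layer, lids on, at room temperature overnight. For same-day use, let them set for two to three hours, then dry them uncovered in a flow hood for about 15 minutes. Replace any wet lids.
3. For swimming, stab halfway into the agar with a toothpick, without touching the bottom. For swarming, spot 2 µL on top and let it soak in.
4. Incubate lid up and level, since soft agar can slide if inverted. Put the parent, mutant and control on the same plate, and measure from about six hours, before the halos meet.

If you still have the plates, look at them from the side. A surface smear supports the water explanation, whereas true swimming gives a haze through the depth of the agar.

Should the control still spread on dry plates, remake the medium, checking the agar weight (usually 0.3% for swimming) and that it is fully melted and mixed. If that fails, restreak the control from frozen stock and check a wet mount for motile contaminants.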